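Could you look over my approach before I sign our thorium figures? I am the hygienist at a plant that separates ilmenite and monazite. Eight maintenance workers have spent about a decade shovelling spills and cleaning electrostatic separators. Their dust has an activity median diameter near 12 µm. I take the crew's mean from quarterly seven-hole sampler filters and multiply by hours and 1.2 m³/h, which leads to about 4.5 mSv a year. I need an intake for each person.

Check these eight against urine or lung measurements before treating those figures as final. Your sampler may read half the true concentration or less, shovelling calls for 1.7 m³/h, and one worker can receive twice a colleague's exposure. Together, these could leave someone's intake three or four times too low.

Switch to a head validated for 12 µm, sample each person repeatedly, and weigh filters to correct alpha self-absorption.

Then predict each worker's urinary thorium-232 with the current ICRP model, using Type S, nose breathing, your particle size and their service. If it should be detectable above diet, collect several 24-hour samples for ICP-MS, including some from unexposed people. Divide net excretion by the prediction for 1 Bq/day. Roughly, if that prediction is 0.2 mBq/day, a net 0.6 implies 3 Bq/day.

Compare the answer with air records for the whole decade. Vary the model assumptions, and add lung counts if burdens should exceed 10–30 Bq. If a gap persists, review sampling, grouping and respirator use, and reassess that worker. Respirator protection you never credited cannot explain a higher urine result.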